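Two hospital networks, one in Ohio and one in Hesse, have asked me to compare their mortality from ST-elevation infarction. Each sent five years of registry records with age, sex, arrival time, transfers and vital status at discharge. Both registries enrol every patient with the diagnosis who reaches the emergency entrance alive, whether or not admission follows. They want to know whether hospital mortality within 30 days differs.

I should use ordinary mortality and keep every enrolled patient, including those who died on the day they came in. For each network, that means hospital deaths within 30 days divided by all cases, standardized by age and sex, with transfers handled identically.

The pairing of countries did make me pause. In inpatient billing data, an American who dies in the emergency department may vanish into outpatient claims, whereas a similar German patient normally counts as an admission. Germany is then penalized for recording more of its deaths. Such data need either the emergency deaths added to both deaths and cases, or all same-day stays taken out in both countries.

These registries, however, enrol at the entrance regardless of admission, so the eventual bill has no bearing on who is counted. Adding emergency deaths would count people twice, and cutting same-day stays would hide the hours when prompt treatment matters most.

I'll report the usual ratio and confidence interval, explaining that a gap could reflect severity or discharge timing as well as care.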